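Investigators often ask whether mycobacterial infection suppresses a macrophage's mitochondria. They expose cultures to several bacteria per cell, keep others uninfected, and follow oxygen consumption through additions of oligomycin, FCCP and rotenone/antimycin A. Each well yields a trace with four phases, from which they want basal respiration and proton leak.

The natural first move is to subtract each well's fourth phase from its first and second. This works only if non-mitochondrial consumption holds steady throughout.

Allow it instead to have an early and a late value:

Baseline = basal respiration + early background

Oligomycin rate = leak + early background

Final rate = late background

Each subtraction is therefore too low by late minus early background. With heavy infection, FCCP followed by the respiratory inhibitors can widen that gap beyond basal respiration itself. Suppression is exaggerated, and both answers can fall below zero.

Solving the equations requires a final reading untouched by FCCP. On the same plate, give every condition two groups of about six wells, one receiving FCCP and the other a simultaneous vehicle injection. Both receive the remaining drugs. After normalization, average the vehicle group's minima following rotenone/antimycin A to estimate that condition's early background. Deduct this from the last baseline reading to obtain basal respiration, and from the oligomycin minimum to obtain leak.

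The phenomenon has not been widely replicated. Test it by overlaying the groups: if their final phases match, ordinary subtraction suffices.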